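A thin brown film floating in a storage dish can be the working surface of a filtration membrane. Fresh coatings containing molybdenum disulfide may peel away if kept continuously wet, probably because they never settle tightly against their support. A short, warm drying step helps prevent this.

Macrophages on the inner surfaces of the embryonic mouse brain also wander during processing. With no tissue to enclose them, they are dislodged and appear to have been floating all along, unless agarose is laid over them. In both cases, poorly secured material vanishes from one place and turns up in another.

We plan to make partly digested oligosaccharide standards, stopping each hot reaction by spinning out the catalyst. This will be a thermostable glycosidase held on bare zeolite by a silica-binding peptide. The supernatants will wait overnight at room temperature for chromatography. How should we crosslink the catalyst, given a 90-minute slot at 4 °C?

The peptide binds reversibly, so the enzyme could become our floating film. Any that enters the supernatant can go on digesting, and the standards would contain shorter chains than their stopping times imply.

The securing step here is chemical. Zeolite has no amines, so retention depends on a protein network, and a brief, cold treatment can require about 10% glutaraldehyde to build it. The usual 0.5% leaves about half the enzyme able to elute.

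1. Bind 20 µg of enzyme to 5 mg of zeolite, and wash with 50 mM phosphate, pH 6.
2. Add 60 µL of buffer and 40 µL of 25% glutaraldehyde.
3. Rotate for 90 minutes at 4 °C, then wash three times with 500 µL of buffer.
4. Expose an aliquot and an uncrosslinked control to 1 M betaine, pH 6, for three five-minute rounds. Accept the batch if its particles remain active and only the control gives an active eluate.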